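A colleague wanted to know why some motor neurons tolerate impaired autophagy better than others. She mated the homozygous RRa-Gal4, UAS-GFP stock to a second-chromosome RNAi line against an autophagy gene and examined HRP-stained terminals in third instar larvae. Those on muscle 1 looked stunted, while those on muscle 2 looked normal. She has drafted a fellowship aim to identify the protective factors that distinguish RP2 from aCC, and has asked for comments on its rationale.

The aim depends on both neurons having received the knockdown, and this cross does not establish that. Its offspring are heterozygous for the driver-GFP chromosome and should be treated as aCC-only at third instar. Detectable RP2 labeling, with terminals on muscles 2, 9 and 10, generally takes two copies. The apparently protected neuron may simply have made little hairpin.

She should inspect GFP in her preparations first, because findings differ among laboratories. HRP-positive terminals without GFP on muscle 2 would support this concern, although they would not prove that Gal4 was entirely absent.

To test resistance properly, she should use double balancers to obtain flies homozygous for both RNAi and driver, then mate them to the driver stock. All progeny will have one hairpin copy and two driver copies. Controls need the same driver and reporter dose. She should record labeling frequency under her rearing conditions, measure knockdown separately in aCC and RP2, and score only boutons traced to each. A search for protective factors is justified if RP2 stays normal despite comparable depletion.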